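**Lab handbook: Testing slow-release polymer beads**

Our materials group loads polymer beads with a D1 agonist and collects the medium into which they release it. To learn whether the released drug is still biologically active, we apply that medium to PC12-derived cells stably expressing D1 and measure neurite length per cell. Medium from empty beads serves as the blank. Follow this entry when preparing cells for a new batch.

1. Grow and plate cells with 10 µM haloperidol. Otherwise even selected cells sprout, apparently from their own dopamine, obscuring sample activity.
2. Wash thoroughly the next day, because residual antagonist blocks the released drug.
3. Keep 10 µM reserpine in samples and blanks throughout, because sprouting resumes unless dopamine is depleted.
4. Subtract blank from sample outgrowth after 48–72 hours to isolate the drug's contribution.
5. Confirm that 10 µM SKF81297 restores outgrowth under reserpine, because these starting doses come from a single line.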